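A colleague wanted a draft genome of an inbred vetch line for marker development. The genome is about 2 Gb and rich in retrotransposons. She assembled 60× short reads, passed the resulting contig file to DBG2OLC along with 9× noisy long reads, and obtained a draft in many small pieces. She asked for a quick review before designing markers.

A contig's depth reflects how many genomic copies it represents, so very deep contigs are probably collapsed repeats that make DBG2OLC connect unrelated reads. Shallow or tiny contigs also anchor poorly. She should plot depth against length, find where long contigs cluster, and rerun with `LD 0`, keeping only contigs above 300 bp at about half to 1.5 times that depth. Most may go, yet the assembly can grow longer and more contiguous, because long reads supply the discarded sequence. Evidence is limited, so she should compare both drafts on N50, length and BUSCO.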